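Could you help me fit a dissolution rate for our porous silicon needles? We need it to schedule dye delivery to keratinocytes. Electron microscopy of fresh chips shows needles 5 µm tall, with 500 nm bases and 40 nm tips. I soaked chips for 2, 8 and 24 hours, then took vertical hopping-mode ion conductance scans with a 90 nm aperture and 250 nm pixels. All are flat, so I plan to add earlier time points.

Your only starting height comes from a different instrument, and fresh needles would probably scan flat too. Their walls lie just arctan[(500 − 40)/10,000] = 2.6° from vertical, and their tips are smaller than both aperture and pixel. Current can therefore stay above the setpoint until the pipette nears the chip. These scans cannot support a rate.

First scan an unsoaked chip with your present settings. Then incline the pipette and hopping axis to θ = 35° above the substrate, so that the walls obstruct current. For height H, use hops exceeding H/sin θ, about 8.7 µm, and rotate the chip to see into shadows of H/tan θ, about 7.1 µm. After slope correction, calculate height as w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward.

This approach rests on few observations, so measure noise on a grid at that angle and check shape and scan damage by electron microscopy. Once fresh needles read correctly, repeat the soaking series and fit those heights.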